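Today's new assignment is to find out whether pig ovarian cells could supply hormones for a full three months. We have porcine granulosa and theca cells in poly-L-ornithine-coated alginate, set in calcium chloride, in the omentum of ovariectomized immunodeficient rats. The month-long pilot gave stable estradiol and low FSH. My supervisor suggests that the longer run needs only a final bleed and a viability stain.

A final bleed cannot show me a trajectory, and living cells do not guarantee steady secretion. With calcium gels, estradiol may start sinking around day 40-60 while progesterone holds, FSH and LH stay low, and capsules remain intact with little fibrosis. That knowledge comes from same-strain rat cells, so I must test it with pig cells. It also varies inexplicably between labs, and uncoated beads under the skin can keep working for twelve weeks.

My priority is therefore weekly estradiol, alongside the other hormones, through day 90. I want otherwise identical calcium and strontium groups, empty capsules for each, and ovary-intact controls. Strontium may prevent both calcification and decline, though support is thin. I will pilot its concentration for integrity, viability and secretion.

For each gel, I will subtract the empty-capsule mean and divide day-90 estradiol by day-30 estradiol. A ratio near one means stability. I will also compare individual slopes after day 40 and stain early and late explants with von Kossa. An isolated estradiol fall with deposits, confined to calcium, would point me to the gel ahead of luteinization.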